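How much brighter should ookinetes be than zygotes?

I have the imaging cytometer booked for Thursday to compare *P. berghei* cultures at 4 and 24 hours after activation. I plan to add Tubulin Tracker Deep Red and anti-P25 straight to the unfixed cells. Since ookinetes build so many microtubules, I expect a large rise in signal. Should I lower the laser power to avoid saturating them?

You will probably see the reverse. Zygotes show a focus at 4 hours, but intact 24-hour ookinetes give little or no signal, apparently because this nominally cell-permeant dye cannot get in.

Change the preparation first. Break up clumps with a 26-gauge needle, then **give the 24-hour cells 2 minutes in 250 µg/mL L-α-lysophosphatidylcholine and wash before staining**. Add the tracker at 1:2000 with your antibody for 45 minutes at room temperature. For treatment, washing and staining, use PBS containing 2 mM HEPES, 2 mM glucose, 0.4 mM sodium bicarbonate and 0.01% BSA. Your zygotes can skip the lipid.

Select cells by P25 and shape alone. Only some ookinetes will light up around the periphery, so state what fraction does. Describe the change from focus to array, because intensity partly measures access and cannot tell you which stage holds more polymer.

This rests on thin evidence, and not every lab sees the same thing. Bring a stained tube of untreated ookinetes on Thursday to find out whether the lipid helps yours.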